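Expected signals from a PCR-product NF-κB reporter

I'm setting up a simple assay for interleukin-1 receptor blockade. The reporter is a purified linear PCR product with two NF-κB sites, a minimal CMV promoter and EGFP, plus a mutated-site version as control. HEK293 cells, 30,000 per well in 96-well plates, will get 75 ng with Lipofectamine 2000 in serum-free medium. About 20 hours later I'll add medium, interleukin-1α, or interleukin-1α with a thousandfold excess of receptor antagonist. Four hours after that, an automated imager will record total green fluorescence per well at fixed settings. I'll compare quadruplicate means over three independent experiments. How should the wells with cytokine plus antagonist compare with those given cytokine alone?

I'll start with what the cells meet before the cytokine. Linear DNA in the cytoplasm can trigger innate sensing, and lipid can stress cells, so could NF-κB already be fully switched on? That would leave interleukin-1 nothing to add. However, HEK293 cells have very weak cGAS-dependent DNA sensing and little TLR9 or TLR4, so the DNA and any trace endotoxin should do little. Purification removes most primers and polymerase. Exonucleases will erode some template, but expression at 24 hours is normally adequate. Serum-free transfection and the later addition are shared by all wells, and these cells have their own interleukin-1 receptors. I expect some basal fluorescence with room for induction.

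Next I wonder about uneven DNA uptake, since there is no internal standard. With a common transfection mix, I'd roughly expect wells to vary by 10 to 20%, and quadruplicate means by about half that. Treatment comes 20 hours later, when uptake is largely over, so it cannot plausibly bias delivery. To hide or mimic a severalfold response, the differences would have to be far larger and line up with treatment.

Then there is EGFP, which matures slowly and persists. Four hours captures only the early response, on top of protein made overnight. That compresses the fold change, but NF-κB activates within minutes, leaving a few hours for new fluorescence to build. The antagonist arrives with the cytokine, so there is no head start to undo. It binds the receptor with comparable affinity without signalling, and a thousandfold excess should leave very little occupied by agonist.

I expect the cytokine plus antagonist wells to be clearly dimmer than those with cytokine alone, at or near the medium-only level, which will be above zero. The mutated reporter should stay low throughout. I'd run the assay as planned and express blockade as the fraction of the rise above medium that is lost.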